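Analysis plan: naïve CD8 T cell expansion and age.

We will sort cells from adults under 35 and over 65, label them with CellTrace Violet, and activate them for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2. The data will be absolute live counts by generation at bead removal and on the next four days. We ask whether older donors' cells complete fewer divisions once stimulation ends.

Each count will reflect programmed division, death, and the effects of IL-2 made in the well. Blocking that IL-2 controls a source of donor variation, but starves the cells we need for estimating the late plateau.

Our primary condition will therefore contain 31.6 U/mL recombinant IL-2 together with anti-IL-2 (MQ1-17H12, 5 µg/mL) and the CD25 blocker basiliximab (1 µg/mL), added after two washes. Under this double blockade, IL-2 beyond the neutralizing capacity supports viability without lengthening the burst. Controls will receive antibodies alone or plain medium.

For generation i, we will convert the count N_i to C_i = N_i/2^i. The endpoint compared between age groups will be each donor's maximum of Σ(i × C_i)/ΣC_i over time.

Because the concentrations rest on one laboratory's experience, a pilot must show higher late ΣC_i than with antibodies alone, matching division wherever both are measurable, and a similar fall in Myc, which regulates division duration. Extra division will prompt a dose reduction.

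Survival comparisons will use all three conditions. If the groups differ only in plain medium, we will assay supernatant IL-2 and surface CD25 before inferring different survival programs.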